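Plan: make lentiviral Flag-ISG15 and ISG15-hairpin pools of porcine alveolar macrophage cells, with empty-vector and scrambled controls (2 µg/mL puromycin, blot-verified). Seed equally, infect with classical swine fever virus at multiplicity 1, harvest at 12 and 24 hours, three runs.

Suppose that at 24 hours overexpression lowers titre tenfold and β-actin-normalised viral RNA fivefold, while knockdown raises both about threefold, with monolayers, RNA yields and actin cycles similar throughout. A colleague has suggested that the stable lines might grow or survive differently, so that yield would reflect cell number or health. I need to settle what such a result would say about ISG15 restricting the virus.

Let's ask what separates each pool from its control besides ISG15. Both have been through transduction and puromycin, so those effects should largely cancel, and using pools averages over insertion sites. Growth or survival effects caused by ISG15 itself wouldn't cancel, so your colleague's suggestion deserves sizing up.

Titre depends on how many cells are producing virus. To explain our result by numbers alone, we would need roughly a tenth as many cells with overexpression and three times as many with knockdown. Equal seeding followed by similar monolayers, RNA yields and actin cycles rules that out, since a tenfold loss would be obvious by eye and in the RNA recovered. Viral RNA also falls fivefold relative to actin, which already corrects for cell number, and the steady actin cycles show that the denominator isn't creating the change. Subtle ill health remains conceivable, but it would have to cut virus output by 90% without visible signs, while knockdown made cells better hosts than their controls. That is unlikely.

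We might also worry that the hairpin has an off-target effect, or that excess tagged protein behaves unnaturally. Either could affect one arm, but we would need two unrelated artefacts pointing in opposite directions to get this reciprocal pattern.

We can reasonably conclude that ISG15 restricts classical swine fever virus in these cells, with the knockdown indicating that endogenous levels contribute. Differences in growth or survival do not plausibly account for it. Which step is inhibited, and whether ISG15 conjugation is required, remain questions for further work.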